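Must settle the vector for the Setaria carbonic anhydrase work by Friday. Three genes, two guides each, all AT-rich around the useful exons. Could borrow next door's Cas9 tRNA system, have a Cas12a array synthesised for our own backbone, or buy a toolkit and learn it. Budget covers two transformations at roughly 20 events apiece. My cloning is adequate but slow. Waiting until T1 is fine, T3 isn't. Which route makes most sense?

I'd borrow next door's Cas9 tRNA system and have the six-guide insert made for it. Cas9 with tRNA arrays works in Setaria, and with only about 40 events, proven activity matters more than a wide choice of sites. Even at 35% GC, you expect an NGG roughly every 16 bases across the two strands.

Before Friday, run the exons from your accession through a guide design tool. You want two specific guides per gene, ideally at 35 to 65% GC, cutting at or before the active site codons in exons shared by all transcripts. Reject any with four consecutive Ts, which can terminate Pol III transcription. Also ask to see the neighbours' editing results, and confirm that the vector has monocot promoters and your selection marker.

Those checks settle the choice:

- If every gene has at least one good guide and a passable second, go with Cas9. Order the array as a sequence-verified clone, and check now that the supplier accepts the repeats.
- If a gene has no usable sites, have the Cas12a array synthesised, since its TTTV PAM suits AT-rich DNA. Use a temperature-tolerant LbCas12a and give the guides their own ubiquitin promoter, with hammerhead and HDV ribozymes around every crRNA. Ribozymes only at the array's ends can give fewer complete knockouts in rice, though this varies, so check your design in Setaria protoplasts or callus. Cas12a also becomes my first choice if your backbone already edits well with it in a grass.
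- A toolkit is only worth learning if you expect to build many more constructs.

Run the two transformations one after the other. Sequence all six sites in resistant callus from the first, so you can replace failed guides before paying for the second. Then self the three or four best T0 plants, favouring those with both alleles disrupted in at least two genes. With one gene still heterozygous, a quarter of the T1 will be triple knockouts, compared with one in 64 for three unlinked heterozygous genes. Check whether your targets sit in tandem, as that changes segregation and allows deletions between them.

Book a high CO2 chamber, at around 1%, from regeneration onwards. Strong carbonic anhydrase mutants may struggle in ordinary air, and you could otherwise lose your best events.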